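## Anti-androgens can raise alamarBlue signal without adding cells

When testing anti-androgens on prostate cancer cells, you would expect alamarBlue fluorescence to track viable cell number and to fall or stay level. In androgen-deprived monolayers, 48 hours of abiraterone acetate or enzalutamide instead raises it dose-dependently, while DNA and ATP stay flat or fall slightly.

This happens in charcoal-stripped serum, in C42B and LNCaP cells with abiraterone acetate at 10–20 µM, and in LNCaP cells with enzalutamide. Whether it extends to complete serum, other exposure times, other lines or tetrazolium assays isn't established, so check those conditions too.

The rise does not occur in 600-cell spheroids of either line given abiraterone acetate. AlamarBlue also remains useful for monolayers given docetaxel in complete serum, where signal and DNA fall together.

## Why a clean blank does not clear the assay

Abiraterone acetate does not change alamarBlue fluorescence without cells, so the drug is not reducing the dye directly, and a cell-free control misses the artefact. Whether enzalutamide also gives a clean blank isn't established.

Treated cells may reduce more dye through cytoplasmic reductases rather than mitochondria, but the cause isn't established. In LNCaP cells, abiraterone acetate does not raise fluorescence from DHR123, a probe of reactive oxygen species that reports only indirectly on mitochondria.

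## Measure DNA before trusting the fluorescence

Whatever the mechanism, estimate cell number with these drugs from DNA content (PicoGreen), cross-checked with ATP (CellTiter-Glo). Neither shows the false rise with either drug. Both require lysis, and their agreement with direct counts under these conditions isn't established.

For a first look at a suspicious plate, start by inspecting the cells alongside the readings. Inspection is doing its job if it exposes a mismatch, such as a higher signal from wells that look no fuller or less healthy. Normal morphology does not clear the assay. Judged by eye, LNCaP cells look irregular at 20 µM abiraterone acetate but largely unchanged at 10 µM, where the signal is already raised.

To check your own conditions, read alamarBlue in vehicle and top-dose wells, then measure DNA in those same wells. Express each readout relative to vehicle, and divide relative fluorescence by relative DNA. A ratio above one indicates extra signal per unit of DNA. Confirm with direct counts.

If the readouts track together, keep using alamarBlue under those conditions. If the ratio repeatedly rises with drug, use DNA or counts instead.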